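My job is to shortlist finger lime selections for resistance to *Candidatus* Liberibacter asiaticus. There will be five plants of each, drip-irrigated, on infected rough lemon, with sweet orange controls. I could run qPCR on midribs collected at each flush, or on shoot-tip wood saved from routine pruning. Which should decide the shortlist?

Either sample stays connected to an upstream source, and whatever travels downstream can masquerade as homemade. Axons, similarly, can show newly tagged protein when only their cell bodies were labelled, possibly through fast transport.

My upstream source is rough lemon, probably exporting bacteria that qPCR counts even when dead. Logic alone wouldn't tell me which tissue misleads, but in some Australian lime hybrids it is stems: tips can be strongly positive despite negative leaves and no transmission. The evidence is narrow, so on this stock I'll treat that as a risk of false rejections.

I'll choose midribs, and call nothing susceptible from wood alone. To confirm, I'll graft apical budwood onto healthy sweet orange, testing at 12 and 24 months, and lastly test regrowth 30 days after cutting back, requiring positive controls for both.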